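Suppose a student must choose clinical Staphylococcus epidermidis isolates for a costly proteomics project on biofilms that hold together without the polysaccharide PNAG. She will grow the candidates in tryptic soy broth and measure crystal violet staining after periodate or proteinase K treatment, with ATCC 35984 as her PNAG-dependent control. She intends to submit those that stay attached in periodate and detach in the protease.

**1. Will her rule select the isolates the project needs?**

It cannot guarantee them. Some PNAG-dependent S. epidermidis biofilms resist periodate, and a single biofilm can require both PNAG and protein. Such an isolate would meet her criteria, and its proteins would be wrongly presented as those of a PNAG-independent biofilm.

**2. Does a successful control protect her selection?**

No. Periodate can strip the reference while sparing other PNAG-dependent biofilms. Some laboratories encounter this resistance and others do not, so she should compare periodate with the PNAG-cleaving enzyme dispersin B on her own candidates.

**3. How should she decide what to submit?**

She should expose washed wells to 200 µl of dispersin B (20 µg/ml in Tris) for 30 minutes at 30°C, then rinse and stain. She needs well-stained buffer controls, ATCC 35984 and a known PNAG-independent biofilm alongside. Loss beyond replicate variation shows PNAG dependence, and loss with each enzyme shows a mixed matrix. She should drop every isolate that dispersin B detaches, even partly, and shortlist from the protease-sensitive remainder.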